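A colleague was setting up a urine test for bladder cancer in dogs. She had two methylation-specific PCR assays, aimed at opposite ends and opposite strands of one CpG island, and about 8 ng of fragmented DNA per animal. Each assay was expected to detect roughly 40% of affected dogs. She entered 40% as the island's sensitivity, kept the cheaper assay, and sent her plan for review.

These signals arise from very few tumor molecules. Fragmentation separates the regions and bisulfite conversion separates the strands, so the assays often detect different dogs. She should forecast either-positive calling before dropping one. Independence gives 0.40 + 0.40 − 0.40 × 0.40 = 0.64. Keeping about 70% of that gain, to allow for shared shedding, gives roughly 57%. False positives accumulate too, so unaffected dogs need the same calculation. The discount rests on thin human evidence, and she should check it by running both assays on real canine urine.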